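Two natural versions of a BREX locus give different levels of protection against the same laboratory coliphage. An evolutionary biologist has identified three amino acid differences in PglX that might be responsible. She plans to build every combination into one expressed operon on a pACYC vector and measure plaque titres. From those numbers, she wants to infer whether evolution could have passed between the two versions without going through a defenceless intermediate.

A path appears closed when an intermediate gives no protection, so we need the probability that a functional genotype is recovered as a dead clone.

Suppose a fraction b of assembled molecules carries accidental inactivating damage. Let working plasmids establish colonies at a rate w relative to damaged ones. Colonies then arise in the proportions w(1 − b) working to b damaged, giving

Pr(damaged clone) = b / [b + w(1 − b)].

When w is 1, this is simply b. When w is near zero, almost every clone is damaged. Transformation efficiency cancels out, so better competent cells do not improve the odds. The decisive factor is tolerance in the first host, and routine strains such as DH10B can fail to yield intact BREX assemblies. This selection model is plausible but untested, and how widely the problem occurs is unknown.

The procedure follows from the formula.

1. Keep w high by choosing a host known to maintain the intact, restricting operon, such as ER2683 if established for this locus. Otherwise, compare the intact, active fractions from a wild-type assembly in several strains.
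2. Keep b low by making and verifying each combination in a pglX-only plasmid. Amplify that gene and two overlapping fragments spanning the remaining operon plasmid, then gel-purify and assemble them.
3. Avoid any other host's selection by transforming directly into the chosen strain. Recover and select, using 25 µg/mL chloramphenicol if that is the marker.
4. Because b is never zero, sequence several whole plasmids per genotype and store correct ones in the same host.
5. Rebuild the wild type in parallel. Diverse damage in both builds suggests the host, mutant-only damage suggests the genotype, and one recurring error suggests a template or primer. If diverse damage persists, change hosts before screening more.
6. Assay at least three biological replicates beside wild type, empty vector and a pglX deletion. Calculate protection as empty-vector titre / test titre.

Only an intermediate that fails with a fully verified plasmid counts against a path.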